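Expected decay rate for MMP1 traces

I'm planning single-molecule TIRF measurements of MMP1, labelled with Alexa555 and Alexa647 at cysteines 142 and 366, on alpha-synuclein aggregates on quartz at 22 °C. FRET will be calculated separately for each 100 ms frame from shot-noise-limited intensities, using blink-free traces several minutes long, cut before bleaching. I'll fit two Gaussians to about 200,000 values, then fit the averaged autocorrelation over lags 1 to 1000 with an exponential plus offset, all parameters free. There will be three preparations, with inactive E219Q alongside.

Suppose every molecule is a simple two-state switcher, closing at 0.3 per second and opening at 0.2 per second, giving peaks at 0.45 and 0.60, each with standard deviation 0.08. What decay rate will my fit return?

A two-state switcher relaxes at the sum of its rates, here 0.3 + 0.2 = 0.5 per second, giving a correlation time of 2 seconds.

Noise deserves a check because the peaks overlap heavily. With occupancies of 0.4 and 0.6, the switching variance is 0.4 × 0.6 × 0.15² = 0.0054, against a noise variance of 0.08² = 0.0064. However, shot noise is independent between frames, so it contributes only at lag zero, which the fit excludes. It lowers the normalised amplitude to about 0.46 without changing the decay, and the free amplitude accommodates that.

The time windows could also bias the rate, but they are well separated. There are 20 frames per correlation time, and frame averaging preserves the exponential rate from lag one onward. The fit extends to 100 seconds, amply covering the baseline. Subtracting each trace's mean introduces a negative shift of roughly twice the correlation time divided by trace length, about 2% of the amplitude for 200 seconds, which the offset largely absorbs.

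The fit should return approximately 0.5 per second, or 0.05 per frame, with an offset near zero.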